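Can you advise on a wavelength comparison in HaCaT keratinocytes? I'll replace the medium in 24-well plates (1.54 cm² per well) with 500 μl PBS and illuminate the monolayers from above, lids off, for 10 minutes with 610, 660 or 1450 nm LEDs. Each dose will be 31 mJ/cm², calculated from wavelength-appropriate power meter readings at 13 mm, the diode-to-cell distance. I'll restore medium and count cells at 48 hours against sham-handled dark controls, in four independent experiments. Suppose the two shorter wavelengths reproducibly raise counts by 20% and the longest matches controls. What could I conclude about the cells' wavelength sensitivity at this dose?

Consider what a cell on the bottom of the well experiences. Its medium is removed, and it spends ten minutes cooling slightly under PBS before being fed again. That is a mild stress which the sham cells share, so it shouldn't create your 20% difference. But it also lies beneath about 3.2 mm of liquid, from 0.5 mL spread over 1.54 cm², and a meter reading taken through 13 mm of air leaves that layer out.

At 610 and 660 nm this hardly matters, because water is almost transparent and the cell receives nearly the full dose. At 1450 nm you are on a strong water absorption band, with a coefficient of roughly 30 per cm. Transmission through 0.32 cm is then about e^-10, or less than 0.01%. The LED's spectral wings and the thinner centre of the meniscus will let somewhat more through, but probably still only around 1% or less. The cell spends those ten minutes essentially in the dark.

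Nor does it feel much heat instead. The roughly 48 mJ per well is absorbed mostly in the top millimetre and would warm the whole volume by only about 0.02 °C. Matching the dark controls is therefore what you'd expect whether or not the cells can respond to 1450 nm.

You could conclude that 610 and 660 nm raise counts at about 31 mJ/cm², but not that the cells are less sensitive to 1450 nm, because they never received a comparable dose. To test that, illuminate all groups from below through a thin bottom of measured transmission, and set the dose at the cell plane. You can confirm the problem first by reading the 1450 nm power through a well with and without 500 μl of PBS.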